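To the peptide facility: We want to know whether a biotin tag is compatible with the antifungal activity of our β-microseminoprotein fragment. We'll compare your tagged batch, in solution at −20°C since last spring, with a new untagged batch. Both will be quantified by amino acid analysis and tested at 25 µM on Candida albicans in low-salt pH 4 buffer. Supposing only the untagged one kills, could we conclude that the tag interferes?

Reply: Unequal dosing would be most people's first objection, and your amino acid analysis answers it.

However, the modification is confounded with time in storage. Older preparations can pick up inhibitors in amounts too small to notice, and these remain attached on dilution. The resulting loss of function is easily credited to whichever difference the experimenter had in mind.

With this family of peptides, freezer storage alone can suppress killing, probably through bound trace calcium, even when the assay is acidic and has no calcium added. Only your tagged batch has had that exposure, so you might abandon a harmless label.

Before calling that batch inactive, try EDTA, which can reverse the storage loss. Test both peptides alone and premixed with 25 µM EDTA, for four hours at 37°C, and score the mixtures against a 25 µM EDTA-only control. If the tagged peptide now kills, the tag is compatible with activity. If it doesn't, try 50 µM EDTA with a matching control. A chelator can't mend degraded material, so blame the tag only if a fresh tagged batch also fails with equimolar EDTA while the untagged one kills.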